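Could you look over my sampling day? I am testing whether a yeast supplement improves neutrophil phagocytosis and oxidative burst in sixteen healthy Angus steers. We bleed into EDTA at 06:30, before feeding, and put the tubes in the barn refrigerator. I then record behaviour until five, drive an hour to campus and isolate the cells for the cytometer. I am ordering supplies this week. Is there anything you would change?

Most people would switch to acid citrate dextrose tubes and keep everything cold. That will not rescue your evening run. Refrigerated cattle neutrophils keep dying in either anticoagulant, and after twelve hours you should expect at least a third or so to be apoptotic.

Spend the money on a driver, and have someone begin isolating within three hours of the first steer, by 09:30. Finish bleeding at 07:45, leaving an hour for driving and 45 minutes for handling and mishaps. The evidence for that cutoff is limited, so compare immediate and three-hour duplicates using annexin V and propidium iodide.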